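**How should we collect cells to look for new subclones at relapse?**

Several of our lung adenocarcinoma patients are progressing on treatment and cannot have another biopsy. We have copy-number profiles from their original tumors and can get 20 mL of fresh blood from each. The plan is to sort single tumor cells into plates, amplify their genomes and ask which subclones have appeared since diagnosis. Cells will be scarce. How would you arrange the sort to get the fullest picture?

**Best answer**

Most people would begin by sorting EpCAM-positive, CD45-negative events. However, a variable and sometimes large share of circulating tumor cells bears CD45, which may come from white cell vesicles. Discarding them shrinks an already small sample, making it easier to miss a subclone.

1. Combine CD3, CD14, CD16, CD19, CD20 and CD56 in a lineage channel, leaving out CD56 if neuroendocrine transformation is possible. Read CD45 separately.
2. Select viable, nucleated singlets with loose scatter limits. Place the EpCAM boundary using stained healthy blood and fluorescence-minus-one controls.
3. Index-sort all EpCAM-positive, lineage-negative cells, treating CD45 only as an annotation.
4. Send EpCAM-positive, lineage-positive events to another plate. Some may be tumor cells carrying CD3, CD14 or CD16.
5. Image the double-positive cells to rule out attached leukocytes, then sequence each subset alongside the patient's white cells, whose profiles should be flat.

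Build your subclones from cells with confirmed alterations, whichever gate supplied them. Genomic evidence for these extra populations is still sparse, so staining alone cannot establish identity. Collect spare cells, since most may fail sequencing quality control, and remember that EpCAM-negative subclones will remain unseen.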